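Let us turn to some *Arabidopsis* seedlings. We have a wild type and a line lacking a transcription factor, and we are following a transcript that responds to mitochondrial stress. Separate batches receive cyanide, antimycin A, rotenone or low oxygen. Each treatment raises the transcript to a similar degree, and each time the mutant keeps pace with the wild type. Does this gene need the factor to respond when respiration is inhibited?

Take the result at face value and conclude that the factor is not required under these conditions. You would hesitate if the mutant's response survived only with one reactive compound, because cyanide, for instance, can reach a promoter by another route and hide a missing relay. But here unrelated inhibitors agree, and so does low oxygen, which involves no added drug. A side effect of cyanide cannot explain that. So divide the mutant's increase by the wild type's on a linear scale, report each ratio with its uncertainty, and try your next candidate.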